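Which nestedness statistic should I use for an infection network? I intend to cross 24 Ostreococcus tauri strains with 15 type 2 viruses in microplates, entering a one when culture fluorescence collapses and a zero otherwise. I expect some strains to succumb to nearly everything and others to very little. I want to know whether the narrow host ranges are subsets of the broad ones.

Check the zeros before choosing a statistic. Weakly susceptible O. tauri strains can clear in soft agarose without lysing in liquid, for reasons nobody has established. Your microplates can miss up to about half of the plate positives on those strains, and their sparse rows help determine nestedness. Agreement on the highly susceptible isolation host won't rule this out. Spot the same lysates on the whole panel in 0.15% agarose and score clearing at 7 days. Report two matrices with their doses, and claim nestedness without qualification only if both support it.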